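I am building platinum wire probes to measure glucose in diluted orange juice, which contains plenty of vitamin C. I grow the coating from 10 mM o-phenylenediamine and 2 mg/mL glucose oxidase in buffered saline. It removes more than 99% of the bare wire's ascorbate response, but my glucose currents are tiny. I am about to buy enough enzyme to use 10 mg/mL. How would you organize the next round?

Raise the monomer before buying more enzyme. When the film entraps the oxidase as it grows, active loading can depend heavily on monomer concentration, and enriching a dilute bath with enzyme is no reliable remedy. Your good vitamin C rejection only shows that the film has sealed.

Coat several wires each at 10, 100 and 300 mM monomer, holding enzyme at 2 mg/mL. The top concentration may give tens of times more glucose current with similar blocking. Labs have not all seen this trend, so let the series confirm it for your probes.

Measure glucose and hydrogen peroxide slopes on every wire. A glucose slope near 2% of the peroxide slope is healthy, while a far smaller fraction with normal peroxide detection implicates the enzyme. Then try 1 mg/mL enzyme at 300 mM, which is often enough.

Finally, measure ascorbate and glucose currents at the levels in your diluted juice, since the ascorbate response is nonlinear. Keep the recipe with the smallest ascorbate current relative to glucose current.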